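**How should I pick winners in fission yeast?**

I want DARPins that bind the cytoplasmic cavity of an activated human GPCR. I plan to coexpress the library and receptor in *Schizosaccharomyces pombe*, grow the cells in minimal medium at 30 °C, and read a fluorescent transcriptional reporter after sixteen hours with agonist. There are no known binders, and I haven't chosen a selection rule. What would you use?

**Best answer:**

You are judging binding by a whole cell's output, with the binder present throughout a foreign protein's production. Anything that stabilizes such a protein may increase the working supply even while hindering each copy. A DARPin could therefore block G protein and still brighten its cell, and selecting for dimness would lose it.

In budding yeast, active-state nanobodies can increase agonist responses twofold to more than tenfold without basal activation, probably by chaperoning receptor to the surface. Other pairs inhibit, so location predicts no direction, and your host and scaffold add uncertainty.

Collect both tails with agonist, in separate tubes. Re-sort the bright pool without agonist, keeping cells that match an irrelevant-DARPin control. Retransform clones from both pools, then require no effect on an unrelated receptor and a shift in agonist affinity before calling any of them active-state binders.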